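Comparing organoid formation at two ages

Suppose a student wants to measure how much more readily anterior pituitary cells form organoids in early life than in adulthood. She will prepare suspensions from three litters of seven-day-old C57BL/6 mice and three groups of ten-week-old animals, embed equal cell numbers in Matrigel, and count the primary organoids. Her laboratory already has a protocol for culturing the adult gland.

Complete adult medium depresses neonatal yield while leaving adult yield detectably unaltered, so using it alone understates the age difference. She should divide every preparation between that medium and a reduced one, consisting of supplemented serum-free base with RSPO1 (200 ng/ml), EGF (50 ng/ml), SB202190 (10 µM) and cholera toxin (100 ng/ml). All cultures are counted on the same day. Stem cells are three to four times more frequent in neonates, so yield is expressed both per cell and per SOX2-positive cell seeded. Both media are reported, with the reduced medium supplying the principal comparison.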